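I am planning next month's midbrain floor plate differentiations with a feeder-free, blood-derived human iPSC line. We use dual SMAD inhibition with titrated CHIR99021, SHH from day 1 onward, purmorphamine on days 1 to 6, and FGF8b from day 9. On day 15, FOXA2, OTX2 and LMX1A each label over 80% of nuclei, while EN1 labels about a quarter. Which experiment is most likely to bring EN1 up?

Most people would first try more FGF8b or another CHIR series, treating ventral patterning as finished because FOXA2 is abundant. Those settings matter, but your day 6 purmorphamine withdrawal could itself be limiting EN1. FOXA2, OTX2 and LMX1A level off before midbrain identity is complete, and longer agonist exposure can add many EN1-positive cells without changing their percentages.

Divide each of at least three differentiations into two arms. Keep your present schedule in one, and give 2 µM purmorphamine from day 1 through harvest in the other. Match the dose, the other factors and the fixation day.

Judge the arms by stained EN1/LMX1A double-positive cells per total nuclei, rather than by qPCR. Keep the schedule that wins consistently while holding FOXA2 and OTX2. To rule out anterior hindbrain, require OTX2 in the EN1 cells and low GBX2 and KROX20. Afterwards, test a day 16 harvest and a late CHIR boost separately. The evidence for extension is narrow, so let your paired counts decide.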